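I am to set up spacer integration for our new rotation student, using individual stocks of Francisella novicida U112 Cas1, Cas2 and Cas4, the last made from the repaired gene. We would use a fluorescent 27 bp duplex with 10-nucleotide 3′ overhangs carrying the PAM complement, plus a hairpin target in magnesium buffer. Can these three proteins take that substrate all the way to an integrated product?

My instinct is to make one master mix, but that would give a blank even with healthy enzymes. Cas1 at 1 µM stops detectable cutting by 5 µM Cas4, leaving the overhangs too long. Giving Cas4 a head start restores the bands.

So I will put 10 nM duplex with 5 µM Cas4 alone for 30 minutes at 18 °C. Only afterwards will I add 1 µM Cas1, 10 µM Cas2 and 150 nM hairpin, for 30 minutes at 30 °C. I will stop with EDTA and proteinase K and run a denaturing gel.

Free Cas4 also eats the substrate. If a faint product comes with vanishing DNA, my first adjustment will be less Cas4 or less time. I need a pre-trimmed duplex, without the Cas4 step, to confirm the integrase works, and catalytically dead Cas4 to exclude stray nucleases.

A band could come from sloppily shortened DNA, so I cannot call it PAM removal without junction sequences. The student's protocol will have two incubations, with sequencing to follow.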